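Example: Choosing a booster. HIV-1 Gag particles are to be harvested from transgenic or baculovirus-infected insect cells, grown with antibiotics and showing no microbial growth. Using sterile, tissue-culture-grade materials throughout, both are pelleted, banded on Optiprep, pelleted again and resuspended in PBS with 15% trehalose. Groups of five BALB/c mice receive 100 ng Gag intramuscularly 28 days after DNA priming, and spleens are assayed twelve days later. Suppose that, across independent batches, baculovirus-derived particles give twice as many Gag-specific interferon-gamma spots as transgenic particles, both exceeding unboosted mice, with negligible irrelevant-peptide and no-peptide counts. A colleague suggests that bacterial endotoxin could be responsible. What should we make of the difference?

To explain the gap, endotoxin would have to reach an active dose and be consistently higher in the baculovirus batches. Both preparations come from clean cultures and share the same tissue-culture-grade materials and purification, so any traces should be small and similar. Chance contamination would hardly favour one side across independent batches. The negligible control counts also show that the response is Gag-specific.

The systematic difference is the infection itself. Baculovirus virions tend to co-purify with Gag particles and stimulate innate immunity, which could plausibly account for the advantage, although this experiment does not establish the mechanism. Accept the twofold difference: both preparations boost, and the baculovirus-derived one is the stronger booster of Gag-specific interferon-gamma responses.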